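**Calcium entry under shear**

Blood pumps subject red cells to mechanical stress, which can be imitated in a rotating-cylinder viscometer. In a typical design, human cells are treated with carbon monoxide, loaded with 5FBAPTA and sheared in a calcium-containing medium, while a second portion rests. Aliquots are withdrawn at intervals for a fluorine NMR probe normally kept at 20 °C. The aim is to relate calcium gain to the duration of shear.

The viscometer may run at any temperature the question demands, but the spectra should come from lysates at 37 °C. In a cool probe, a broad resonance near 7.3 ppm sinks from view. It is thought to be calcium–chelator complex held on protein, and it can represent about one third of the captured calcium. A time course built on the two remaining peaks therefore understates the gain.

Rinse every aliquot in calcium-free saline before freeze–thaw lysis, or calcium from the medium will reach the chelator. With full relaxation between scans, obtain the areas at 0 ppm (F), 5.8 ppm (B) and about 7.3 ppm (P), preserving the broad component when setting the baseline. Determine chelator per liter of cells, C, by standard addition. Then

chelated calcium = C × (B + P)/(F + B + P).

The slope against time gives net flux, for comparison with the resting portion.

The size of P is not well established, so no constant multiplier can replace fitting it. Reading one lysate at both temperatures reveals what the cooler probe loses.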